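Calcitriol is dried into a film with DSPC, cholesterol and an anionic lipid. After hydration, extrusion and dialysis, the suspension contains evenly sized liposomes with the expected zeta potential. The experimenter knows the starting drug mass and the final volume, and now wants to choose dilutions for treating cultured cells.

**Question 1. How much drug should be expected?**

Only about 2% remains, so calculating from input overstates doses about fiftyfold.

**Question 2. Which change improves this?**

Replace saturated DSPC with unsaturated DOPC, which retains around 60%. Making the liposomes cationic does not help.

**Question 3. Can the physical measurements confirm loading?**

They cannot, because size and zeta potential barely differ between poorly and well loaded vesicles. The percentages come from one laboratory, so measure calcitriol chromatographically before extrusion and after dialysis, and base dilutions on the final measurement.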